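Expressing a PI3P probe, either 2xFYVE or the p40phox PX domain, eliminates the cell's central recycling compartment while transferrin release stays normal. Rab11a scatters into peripheral puncta, and internalized transferrin collects in enlarged probe-positive endosomes instead of at the cell center. Even dimmer cells lose their central pool of transferrin receptor. If you validate the probe with a recycling curve or by picking dim cells, you can end up describing a disrupted pathway as normal.

This happens in Balb 3T3 fibroblasts after about two days of expression. Be alert whenever you express a PI3P-binding marker and then ask where cargo goes or how recycling endosomes are arranged. With other cell types, other PI3P probes, or brief or very weak expression, check before assuming that the compartment survives.

The loss depends on the probe binding PI3P, and probes that cannot bind it leave the compartment intact. Selective inhibitors of the PI3P-producing kinase Vps34 also disperse the compartment in probe-free cells, although the broad inhibitors wortmannin and LY294002 do not. A likely explanation for the probes' effect is that they hide PI3P from proteins needed to build the compartment, but dense probe binding could instead remodel the endosome membrane.

Check by confocal imaging at your usual expression level and time, after loading labelled transferrin for 45 minutes and staining Rab11a. Score whether each marker forms a central cluster, beside or beneath the nucleus, in a few dozen probe-expressing cells, including dim ones. Compare them with untransfected neighbours, the fluorescent tag alone, and a non-binding probe (double C215S for 2xFYVE, R57Q for PX).

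If probe-expressing cells lose the cluster more often than controls, first try shorter or lower expression and repeat the imaging, because a harmless level is not guaranteed. Keep the probe for recycling questions under conditions where the images match the controls. Otherwise, study the compartment in probe-free cells, and mark early endosomes by staining endogenous EEA1 after fixation.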